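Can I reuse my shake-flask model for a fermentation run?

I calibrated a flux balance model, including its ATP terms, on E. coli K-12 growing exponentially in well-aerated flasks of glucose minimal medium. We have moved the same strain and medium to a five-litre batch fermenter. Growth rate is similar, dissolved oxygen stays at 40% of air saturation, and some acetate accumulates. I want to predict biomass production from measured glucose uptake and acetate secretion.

Yes, keep your parameters. Aerobically fitted maintenance needs replacing when cells grow without oxygen: the total, roughly 70 mmol ATP/gDW/h in fast aerobic growth, becomes roughly 20 and barely changes with growth rate. At 40% dissolved oxygen, however, your cells are respiring just as they did in the flasks, and some acetate overflow is normal.

Leave oxygen uptake open, constrain glucose and acetate to your measurements, and maximize growth. Labs do not all find the same maintenance values, so compare the prediction with dry weights from the run.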